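A reagent acts on whatever is susceptible, regardless of why we added it. A preparation can therefore contain close relatives of the thing we meant to make.

Consider crystallographers who join a peptide to the protein 14-3-3 and let a kinase add the phosphate needed for binding. The connecting segment can bind instead, in reverse, probably because it also gains a phosphate. At low resolution the substitute looks convincing. The general danger is an unintended product that does the intended one's job.

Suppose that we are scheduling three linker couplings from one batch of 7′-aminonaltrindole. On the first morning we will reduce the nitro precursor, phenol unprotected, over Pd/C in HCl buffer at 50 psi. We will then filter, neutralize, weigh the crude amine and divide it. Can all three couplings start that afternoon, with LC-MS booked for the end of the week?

This timetable trusts a catalytic step to touch a single group, so anything else it makes travels onward unexamined. Read the hydrogenation mixture for the kinase, the phenol ring for the connecting segment, and coupling for binding. Any altered amine would be weighed as product and could contaminate all three conjugates.

The resemblance is one of pattern only. The particular fact is that this reduction in HCl can yield a monochlorinated amine, 34 Da heavy, probably substituted on the phenol ring. How it forms, and how much, is unknown.

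A crystallographer can redesign the connector, but we need our phenol, so we change the medium. Use the free base with acetic acid, and move the LC-MS booking ahead of the couplings. In positive mode, find the target at 430.21, and check for 464.17 with its one-third-height partner at 466.17 before blaming any extra peak on over-reduction. Leave time to remove that material, and only then divide the batch.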